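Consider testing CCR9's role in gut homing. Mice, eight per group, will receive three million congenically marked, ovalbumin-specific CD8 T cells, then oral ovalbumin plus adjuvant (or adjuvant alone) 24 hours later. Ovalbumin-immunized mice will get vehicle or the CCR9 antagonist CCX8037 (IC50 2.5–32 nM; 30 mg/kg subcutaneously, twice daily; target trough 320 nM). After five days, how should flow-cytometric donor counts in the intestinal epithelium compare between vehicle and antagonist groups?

Oral ovalbumin with adjuvant should activate donor cells in gut-associated lymphoid tissue, inducing CCR9 and α4β7. CCL25 from the small-intestinal epithelium then helps recruit them. A misleading result despite good controls would most plausibly arise from the drug's action, which the vehicle and adjuvant-only groups cannot examine.

One possibility is that counts fall because CCX8037 blocks another receptor, such as CCR7 during priming or CXCR3 during tissue entry. Concentrations will peak above the trough, so this is conceivable. It would nevertheless require substantial inhibition of a relevant second receptor at free drug concentrations, and nothing given suggests that activity. CCR9 blockade is already sufficient to explain reduced epithelial entry. Preserved donor expansion in mesenteric nodes and spleen would further argue against a general priming defect.

The opposite error would be a false negative from inadequate exposure. The 320 nM target trough is ten times the highest stated IC50, giving roughly 90% inhibition on a simple binding curve, with more between troughs. Plasma binding could narrow that margin, but an unaccounted tenfold loss of potency would still leave about half inhibition at the trough using the least favourable value. Complete failure is therefore unlikely.

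Antagonist-treated mice should have markedly fewer donor CD8 T cells in the small-intestinal epithelium than immunized vehicle controls, with a rough expectation of a several-fold reduction. Some cells will still enter through incomplete blockade or CCR9-independent routes, and adjuvant-only mice should have very few. That pattern would support a role for CCR9 in gut homing.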